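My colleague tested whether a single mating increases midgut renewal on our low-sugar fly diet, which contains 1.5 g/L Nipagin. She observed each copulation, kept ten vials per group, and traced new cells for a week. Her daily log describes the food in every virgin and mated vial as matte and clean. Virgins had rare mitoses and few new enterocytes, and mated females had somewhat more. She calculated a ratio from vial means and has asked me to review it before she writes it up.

Write it up using the present analysis, and keep the food recipe as it is. Divide the average of the mated vial means by the average of the virgin vial means, give a confidence interval with vials as replicates, and show the absolute values beside the ratio.

This comparison can mislead when a microbial film grows in virgin vials, probably because they have no larvae to work the surface. The resulting stress drives stem cell division in the controls and makes the mating response look too small. In that situation, both groups need conditions that suppress the film before a weak effect can be believed.

Her log shows clean surfaces throughout, and the quiet virgin guts agree with it. She therefore already has the unstressed baseline that the comparison requires. Repeating the work with more preservative would correct nothing and could alter the microbiota.

The interval should determine her wording. If it lies above one, she can report an increase on this diet. If it spans both one and a meaningful increase, the result is inconclusive.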